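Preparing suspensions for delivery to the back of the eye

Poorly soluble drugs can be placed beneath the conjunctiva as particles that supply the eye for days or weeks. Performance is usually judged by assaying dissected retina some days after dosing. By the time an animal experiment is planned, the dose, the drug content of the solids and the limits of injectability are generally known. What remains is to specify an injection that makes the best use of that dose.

At equal doses of slowly dissolving particles, a small, concentrated injection can produce retinal levels several times those from a large, dilute one. Choosing a big bleb for its scleral coverage can therefore backfire. The proposed reason is that spreading also exposes the depot to more conjunctival blood vessels and lymphatics, although reflux may contribute.

Begin with the least volume that can be delivered consistently. Its lower limit equals the dose divided by the product of drug loading fraction and maximum injectable solids concentration. Thus, 240 µg at 50% loading and 80 mg/mL requires 6 µL. Verify the expelled dose by assay, inject posteriorly and record leakage.

Reducing volume 20- to 100-fold may raise levels roughly 3- to 20-fold, but this estimate has a slender basis. Confirm it with groups that differ only in added saline, and follow residual depot drug over time to distinguish immediate loss from faster clearance. No optimum is established, and solutions, early peaks, polymer-controlled release and other routes may behave differently.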